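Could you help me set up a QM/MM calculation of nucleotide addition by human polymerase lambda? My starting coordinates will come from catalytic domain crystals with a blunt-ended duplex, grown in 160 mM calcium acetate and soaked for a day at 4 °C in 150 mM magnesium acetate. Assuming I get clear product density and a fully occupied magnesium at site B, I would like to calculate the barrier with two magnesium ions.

Identify the ion at site A before calculating anything. It can remain mainly calcium despite product and magnesium at B, although only occupancy refinement in one crystal form supports this. Your barrier could then rest on calcium geometry.

Refine A three ways, as magnesium, sodium and mixed calcium/magnesium, and compare residual density, B-factors and loosely restrained bond lengths. Settle ambiguity with an anomalous map. If calcium appears, try repeated washes or calcium-free growth, then recheck. Start the calculation once magnesium fits at about 2.1 Å without leftover density.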